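Counting young embryos picks the wrong method for regenerating engineered tomato tissue. Inducer throughout the medium produces crowds of them, but they arrest, possibly through competition or overexpression. A smaller, local dose from a bead produces a few that can mature. The strongest stimulus need not deliver the most finished product.

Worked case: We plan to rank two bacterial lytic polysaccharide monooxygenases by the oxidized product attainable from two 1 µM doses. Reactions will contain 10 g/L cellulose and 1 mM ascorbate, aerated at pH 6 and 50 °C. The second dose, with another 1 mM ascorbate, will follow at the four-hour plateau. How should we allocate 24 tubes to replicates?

Every tube would receive the strongest stimulus, so any decline past an optimum would be invisible. Ascorbate here resembles the inducer, and final product the mature plants. Because enzymes differ in their tolerance of it, twelve replicates each could give a precise but misleading ranking.

A stalled reaction of this kind can retain enough ascorbate and cellulose to restart on enzyme alone, and more ascorbate can depress the yield, probably through peroxide damage. For each enzyme, therefore, run four treatments in triplicate at the plateau: no addition, 1 µM enzyme, 1 mM ascorbate, and both. Measure product after 20 hours, correcting for dilution. Rank each enzyme on its enzyme-only result unless adding ascorbate improves it.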